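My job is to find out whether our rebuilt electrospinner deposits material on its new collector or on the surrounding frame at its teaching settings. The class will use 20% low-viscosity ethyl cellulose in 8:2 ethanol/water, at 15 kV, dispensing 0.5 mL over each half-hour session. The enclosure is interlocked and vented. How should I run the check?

High voltage around students is the natural worry, but the enclosure is interlocked. I do notice that I'd be judging a process from one small corner of its range, which misleads when it fails at moderate speeds and recovers at high ones. This solution does that, giving uniform, porous fibers from a retracted cone at 100–150 mL/h, probably by getting ahead of tip drying.

If I were asked about capacity, I'd have to look there. But I'm asked where material lands under the class's conditions, and those work out to 1 mL/h. However well the rig spins at other rates, that answer stays the same. I'll run one half-hour session at 1 mL/h, switch off and discharge the rig, and inspect the collector and frame under a lamp.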